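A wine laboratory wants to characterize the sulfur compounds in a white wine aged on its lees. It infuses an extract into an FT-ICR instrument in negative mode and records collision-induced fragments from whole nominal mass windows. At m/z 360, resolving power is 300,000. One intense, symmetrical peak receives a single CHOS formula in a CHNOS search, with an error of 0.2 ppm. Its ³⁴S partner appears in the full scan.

**1. These spectra arise when all ions in a window are isolated and broken together. Could several compositions also share the one precursor peak?**

Yes. Its width is m/R = 360/300,000, or 1.2 mDa, and ions closer than that can merge without visible distortion. They may contain P, Cl or F, so isomers are not the only concern. The formula is unique only among the elements searched, and ³⁴S supports sulfur without excluding companions. Accepting only subformula losses would erase any sign of them.

**2. How should the laboratory test the assignment?**

It should recalibrate on the predictable CO₂ and H₂O losses and leave unassigned peaks in the data. Next it should collect losses, ideally thousands, from negative-mode reference spectra, with their formulas and compound classes. Phosphorus and halogen losses must be among them.

For every singly charged pair in a window, it calculates Δm = measured precursor m/z − measured product m/z. Matching starts at ±0.2 mDa, tuned to the errors of standards.

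Most importantly, it divides each precursor's matches into compatible and contradictory ones before any filtering. Sulfur losses should fall mainly on CHOS precursors and nitrogen losses on CHNO precursors, whereas a CHOS ion cannot lose HPO₃. Decoy losses and altered tolerances reveal the chance level, and barely fragmenting precursors should match almost nothing.

**3. What can it then report?**

Recurring P, Cl or F losses above chance make the peak possibly mixed or misassigned. The laboratory should repeat the assignment with those elements and seek higher resolution or isotopologues, such as ³⁷Cl at +1.9970 Da, about 32% per atom. Confirmation matters because evidence for hidden ions is limited and comes from terrestrial organic matter.

Consistent precursors are described by their proportions of putative classes, giving CO₂ and H₂O little weight and comparing similar intensities. Matches prove neither parentage nor structure, and sparse matches do not establish purity.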